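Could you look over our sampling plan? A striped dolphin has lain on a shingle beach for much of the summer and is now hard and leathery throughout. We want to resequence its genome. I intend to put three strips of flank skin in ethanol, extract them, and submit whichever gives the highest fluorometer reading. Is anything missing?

Add frozen muscle, and choose your extract by fragment length. Skin will probably give the highest reading, but concentration says almost nothing about how broken the DNA is. Once a carcass has mummified, muscle can be the more intact source, probably because it dried under cover while the skin weathered.

1. Cut deep into the back, below and behind the dorsal fin. Take enough muscle for several extractions, because its yield is often low and uneven.
2. Bag it without ethanol and freeze it at −20 °C.
3. Keep your skin strips in 96% ethanol as a backup.
4. Digest muscle for about 1.5 hours and skin overnight.
5. Measure the DNA integrity number by automated electrophoresis, then check integrity, amount and purity separately against your provider's requirements.

Muscle has not come out ahead in every lab, so run both tissues and let your own traces decide. Before paying for full coverage, sequence the better extract shallowly, since long fragments could belong to microbes.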